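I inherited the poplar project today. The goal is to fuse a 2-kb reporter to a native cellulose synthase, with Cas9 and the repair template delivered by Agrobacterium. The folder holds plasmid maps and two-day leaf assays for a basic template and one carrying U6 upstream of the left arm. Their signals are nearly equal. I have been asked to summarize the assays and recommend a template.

Only one U6 placement appears in these maps: left end, reading forward. I can therefore call only that arrangement ineffective. The same promoter outside the right arm, reading backward, can lift knock-in severalfold even with an insert this long. I will build that version before trying another promoter class or recommending the basic donor, which might yield no trees. Then I will assay all three with identical nuclease and guides, in three independent runs, dividing by the basic donor's signal. Whether poplar shares the right-end preference is unknown to me, so those ratios will decide.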